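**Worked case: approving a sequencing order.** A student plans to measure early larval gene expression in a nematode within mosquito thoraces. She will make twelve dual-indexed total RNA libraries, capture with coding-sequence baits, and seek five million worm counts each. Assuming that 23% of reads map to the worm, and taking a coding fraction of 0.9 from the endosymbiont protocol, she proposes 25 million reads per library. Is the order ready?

**Solution.** One input describes how well the method purifies a different target. Purity depends on the material as well as the method, and when unwanted molecules greatly outnumber wanted ones, even slight carryover takes a large share of the output.

The borrowed input is 0.9, and the unwanted material is rRNA. If the true coding fraction is 0.20, her order delivers only about 1.2 million counts per library, and weakly expressed genes may be scored as absent.

Capture alone can fall this short for a eukaryote even when it works well for a bacterium in the same tissue. Starting values are 0.2-0.3 from total RNA, lowest for scarce targets, and about 0.5 after poly(A) selection. They rest on little evidence, the cause is unresolved, and laboratories differ in what they find.

The order needs revising. Total RNA would require 5 million / (0.23 × 0.20), or about 110 million reads each, before duplicates. Poly(A) selection before capture, which also raises the worm-mapped share, brings this to about 20 million. She should select first, pilot her lowest-burden sample against all three genomes with multimappers kept, and recalculate from the measured fractions.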